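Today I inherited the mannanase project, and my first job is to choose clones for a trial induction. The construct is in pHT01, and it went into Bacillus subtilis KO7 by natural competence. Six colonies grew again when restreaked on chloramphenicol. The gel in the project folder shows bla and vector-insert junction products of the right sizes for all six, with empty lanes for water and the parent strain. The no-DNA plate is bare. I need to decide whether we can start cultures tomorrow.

A rushed sign-off could credit the plasmid with a band that really came from the chromosome, so I should consider whether that is possible here. It happens in WB800 and WB800N, which inherited an integrated pBR322 derivative containing bla, the ColE1 origin, much of tetA and cat sequence. Those hosts supply their own template for backbone primers. They also give a pHT vector somewhere to recombine, so resistant colonies may have no free plasmid.

Our host is KO7. Its seven protease deletions are markerless, and it lacks those vector remnants. There is no resident bla to amplify and no matching backbone to recombine with. The empty parent lane agrees with that, and the bare no-DNA plate shows that selection worked.

Resistance plus the correct PCR products therefore means what it normally means, and I have no reason to hold things up looking for integrants. I will take three of the six, grow them overnight with chloramphenicol and make glycerol stocks. Tomorrow I will subculture them and induce with IPTG, keeping an uninduced culture of each for comparison.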